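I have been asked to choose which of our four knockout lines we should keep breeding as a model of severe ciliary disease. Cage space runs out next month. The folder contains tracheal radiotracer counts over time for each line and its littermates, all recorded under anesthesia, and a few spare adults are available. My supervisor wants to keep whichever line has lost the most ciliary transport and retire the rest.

These curves could make me discard our best model. Breathing can sustain roughly four-fifths of normal clearance despite immotile cilia, and no fixed subtraction helps, since airflow matters mainly when cilia fail. Before choosing, I will deposit tracer and image immediately after euthanasia, at 37°C, then rank lines by 100 × knockout initial slope/littermate initial slope. Healthy transport should mostly survive, while complete failure should read near zero. Laboratories disagree on this, so I will confirm both expectations with normal and known immotile animals. Rankings among partial defects will remain tentative.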